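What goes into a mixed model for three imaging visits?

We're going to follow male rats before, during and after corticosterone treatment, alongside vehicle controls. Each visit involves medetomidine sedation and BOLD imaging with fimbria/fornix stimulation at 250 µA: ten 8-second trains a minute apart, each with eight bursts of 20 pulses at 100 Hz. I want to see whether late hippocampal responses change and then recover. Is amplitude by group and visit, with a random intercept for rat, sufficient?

Best answer: Classify the first response of every scan, with group and visit hidden, before fitting anything. In medetomidine-sedated male rats, your protocol leaves that hippocampal response elevated for a long time in about half of sessions, while in the rest it is brief. The prolonged sessions also have larger late responses, even with baseline correction. Animals can switch between visits, so a random intercept won't absorb this, and a shifting mix could look like change followed by recovery.

1. Extract the dorsal hippocampal time course on the stimulated side, scale it to its initial baseline, and superimpose all scans.
2. Call a scan brief if it recovers before the second train, and prolonged otherwise.
3. Express each response as 100 × (signal / baseline − 1), with the preceding 12 seconds as baseline. Average trains five to ten within the scan.
4. Unblind and tabulate the classes by group and visit. If only one occurs, fit your model as planned.
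5. Otherwise, compare the classes' late responses in vehicle animals, separately for each region you report. Pool wherever they are nearly the same.
6. Where they differ, or the data are too sparse to say, fit the model within one class and also to all scans. Restriction can cost around half the scans. It is feasible, but not known to give better conclusions, and it can introduce bias if corticosterone changes which pattern appears.

Comment: Why would the signal stay up like that? Do I need to know before following this?

Reply: Probably afterdischarges, meaning neurons keep firing after the train stops. They underlie the prolonged response with perforant pathway stimulation, but for your pathway that is an inference. Whether they also enlarge later responses, or a more strongly driven preparation produces both effects, is unsettled. The advice holds either way, because an uneven mix shifts the mean whatever its origin. Classify every visit, publish the counts, and show both fits wherever the classes differ.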